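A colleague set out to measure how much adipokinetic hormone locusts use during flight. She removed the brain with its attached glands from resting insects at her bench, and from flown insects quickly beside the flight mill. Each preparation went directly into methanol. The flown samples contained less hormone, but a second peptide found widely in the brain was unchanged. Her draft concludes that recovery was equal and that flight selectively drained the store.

The conclusion does not follow yet. Adipokinetic hormone is stored in the small glandular lobes of the corpora cardiaca. A rushed dissection can leave these behind, removing nearly all the hormone while sparing a widespread brain peptide. To track recovery, the reference would have to be concentrated in those same lobes.

She should repeat the collection, score the lobes before extraction, exclude damaged preparations on anatomy alone, and list exclusions for each group. Meanwhile, the draft should present recovered amounts, acknowledge possible tissue loss, and omit any percentage released.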